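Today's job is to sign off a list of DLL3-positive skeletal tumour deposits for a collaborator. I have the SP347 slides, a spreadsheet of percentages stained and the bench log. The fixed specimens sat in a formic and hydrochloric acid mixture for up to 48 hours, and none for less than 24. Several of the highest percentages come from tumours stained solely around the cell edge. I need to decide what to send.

Long exposure to this acid mixture can shift SP347 staining both ways, fading true cytoplasmic granules and adding membrane signal to cells without DLL3. High percentages therefore cannot reassure me, and I need to sort by location. Tumours with granular cytoplasmic staining go on the list. Those stained only at the edge stay indeterminate, neither positive nor negative, until I can test tissue that escaped the acid. Restaining these blocks would repair nothing. Only limited cell line evidence supports this precaution, so I cannot estimate how many are actually false.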